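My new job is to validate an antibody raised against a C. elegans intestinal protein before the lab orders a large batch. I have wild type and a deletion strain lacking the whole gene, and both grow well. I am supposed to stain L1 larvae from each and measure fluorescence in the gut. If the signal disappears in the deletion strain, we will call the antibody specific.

The answer we hope for is a blank animal, which is also what an impermeable animal gives me. If I time pronase on wild type and the deletion strain happens to be slower, I could approve a nonspecific antibody. Having no listed cuticle phenotype is no reassurance, since such strains may take 7 minutes or 15–30.

I therefore need both strains at the same physical state. Once they are through SDS-DTT, washed and in enzyme, I'll needle them regularly and check a tiny drop of each every few minutes. An upturn in fragments and isolated cells is my cue to add 900 µL L-15 with fetal bovine serum, whatever the other tube is doing. I want the gut left in place, so I won't push further.

I'll also costain an unrelated internal protein to demonstrate antibody entry. Should the deletion larvae survive 30 minutes intact, their blankness validates nothing.

This timing advice comes from one lab's germ cell work, without systematic tests of staining, so I'll first confirm that the endpoint preserves and exposes intestine.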